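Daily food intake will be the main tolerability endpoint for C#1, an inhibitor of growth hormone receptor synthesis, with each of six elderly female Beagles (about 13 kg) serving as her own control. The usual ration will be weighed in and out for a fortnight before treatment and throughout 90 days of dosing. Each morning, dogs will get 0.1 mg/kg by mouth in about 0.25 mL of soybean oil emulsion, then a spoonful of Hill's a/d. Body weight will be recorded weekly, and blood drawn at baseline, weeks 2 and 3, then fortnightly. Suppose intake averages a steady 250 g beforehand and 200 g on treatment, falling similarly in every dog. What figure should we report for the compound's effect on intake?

Each treatment morning, a dog experiences three new things: the drug, a few drops of emulsion and a palatable treat. Any of them could affect how she later approaches her bowl.

The emulsion might cause nausea or satiety, but 0.25 mL supplies at most about 2 kcal and far less fat than an ordinary meal. A 13 kg dog will digest it with her breakfast, so it is an implausible cause of a sustained fall in intake.

The a/d is food that escapes weighing, and she may compensate for it. However, a spoonful of roughly 15 g provides 15–20 kcal, equivalent to about 5 g of kibble. Assuming a dry ration, the missing 50 g represents roughly 180 kcal. Explaining that would take around a whole small can daily, whereas the spoonful could account for only about a tenth.

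The figure to report is a fall of 50 g per day, or 20%, in ration intake relative to baseline, most plausibly caused by C#1. The supplement should be noted, since counting it makes the fall in energy intake roughly 18%. Weekly weights will help show whether the reduction matters clinically.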